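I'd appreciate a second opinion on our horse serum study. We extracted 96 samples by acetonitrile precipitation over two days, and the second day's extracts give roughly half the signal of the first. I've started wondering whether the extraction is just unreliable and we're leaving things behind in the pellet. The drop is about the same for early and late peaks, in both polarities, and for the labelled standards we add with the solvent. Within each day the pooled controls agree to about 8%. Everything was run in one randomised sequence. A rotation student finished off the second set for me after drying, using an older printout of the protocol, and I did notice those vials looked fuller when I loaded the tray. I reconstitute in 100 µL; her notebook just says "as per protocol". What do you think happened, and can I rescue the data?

My best bet is that the second set was reconstituted in about 200 µL, because the older printout gives a different volume. That would explain both the fuller vials and the uniform halving, and the data should be recoverable.

Losses to the pellet would vary between compounds, and 8% agreement within each day says your extraction is working well. The single randomised sequence rules out instrument drift. A smaller supernatant aliquot taken for drying could also halve everything, but wouldn't give fuller vials.

Find the printout and ask her what volume and solvent she used. Then compare a few vials from each day against identical ones holding 100 and 200 µL, allowing for what was injected. If the volumes turn out to match, check how much supernatant was transferred.

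Your labelled standards went in before the dilution, so normalising to them should correct it. Use the matching standard where you have one, and the median response of the well-behaved standards for other features. Since response and ion suppression don't always scale exactly with dilution, remove any remaining offset by scaling each feature to that day's pooled control median, provided both days used the same pool. Check that the days then overlap on a PCA of the study samples, since the controls will agree by construction.

The real loss is weak features that fell below detection on day two. Keep those reliably detected in both sets, and don't fill the gaps with zeros, which would create false differences. Include extraction day in your model, and check that your study groups were spread across both days. If they weren't, treat group differences cautiously.

If the weak features matter, dilute the first set to match and rerun for comparability, or, to regain sensitivity, re-extract spare serum from the second set alongside fresh pooled controls. Then retire the old printout and have everyone record actual volumes.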